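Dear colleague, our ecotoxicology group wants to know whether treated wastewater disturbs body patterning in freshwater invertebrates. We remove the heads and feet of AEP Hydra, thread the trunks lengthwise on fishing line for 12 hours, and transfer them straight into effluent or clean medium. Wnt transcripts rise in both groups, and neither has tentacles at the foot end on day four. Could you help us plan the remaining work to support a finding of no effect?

Matching zeros arise when an assay cannot produce heads in either group, and yours has two likely causes. AEP activates Wnt genes after injury without making the ectopic heads that Basel and 105 make. In addition, the regenerating oral end suppresses aboral heads even in responsive strains. Your counts therefore cannot reveal whether effluent inhibits head induction.

First, obtain Basel and establish a positive control in clean medium. Remove head and foot, immediately impale across the mid-column for 12 hours, and count ectopic tentacles four days after injury. Impaled intact animals provide the negative control.

Next, if you need the aboral endpoint, thread freshly amputated Basel lengthwise for 12 hours and cut off the oral half before exposure. Try AEP alongside if you hope to keep it, because its failure with this geometry is only inferred from transverse wounds.

Finally, use the pilot frequency to size your effluent groups. Include recovery in 5 µM iCRT14 against 0.05% DMSO to check that you can detect a reduction. Interpret the effluent counts once clean-medium animals reliably respond.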